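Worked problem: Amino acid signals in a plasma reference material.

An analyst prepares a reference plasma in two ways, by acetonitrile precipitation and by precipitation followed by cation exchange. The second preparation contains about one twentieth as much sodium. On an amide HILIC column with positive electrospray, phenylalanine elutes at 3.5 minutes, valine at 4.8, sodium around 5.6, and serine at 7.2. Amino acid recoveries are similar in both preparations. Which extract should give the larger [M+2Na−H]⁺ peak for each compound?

The usual answer is the precipitated extract in every case, since more sodium should make more adduct. This confuses the share of ions carrying sodium with the number of ions produced. Sodium emerges as a broad band that also suppresses the spray's ion yield.

Write the area as proportional to recovery × ionization efficiency × adduct fraction. With equal recovery, the peak grows whenever efficiency rises by a larger factor than the fraction falls. As pure arithmetic, quadrupling efficiency while halving the fraction doubles the area.

Now place each compound relative to sodium, located at m/z 226.95. Serine is polar and follows it, so predict a larger adduct after desalting. Phenylalanine is early and less polar, with probably less suppression to escape, so predict a smaller one. Valine is intermediate and may not change.

This pattern rests on little evidence, and its explanation remains tentative. Verify it by comparing absolute areas in matched extracts. Then infuse labelled serine after the column while injecting each extract and a solvent blank, and see whether desalting lessens the signal dip at 7.2 minutes.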